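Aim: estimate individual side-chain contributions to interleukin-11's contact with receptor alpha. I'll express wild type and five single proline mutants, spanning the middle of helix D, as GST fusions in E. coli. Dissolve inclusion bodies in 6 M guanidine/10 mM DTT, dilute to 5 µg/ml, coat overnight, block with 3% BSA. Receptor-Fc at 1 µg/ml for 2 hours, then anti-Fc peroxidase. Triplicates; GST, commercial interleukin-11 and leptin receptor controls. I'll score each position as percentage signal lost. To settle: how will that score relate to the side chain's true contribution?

For signal loss to measure a side chain's contribution, the substitution has to remove that side chain and leave the structure intact. Proline in the middle of a helix won't do that. It has no amide hydrogen for the backbone hydrogen bond, and its ring clashes with the preceding turn, costing roughly 3 kcal/mol relative to alanine. Helix D is part of the four-helix bundle, so a kink can displace neighbouring contacts and loosen the core. These proteins also have to refold from guanidine, and destabilised mutants are more likely to end up misfolded on the plastic.

Most or all five mutants should therefore lose much of their signal, including those whose original side chains never touch the receptor. The controls establish that binding is specific, but none distinguishes a lost contact from a damaged fold.

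I'll make alanine substitutions instead, favouring exposed positions, purify soluble protein, and check the tag-free proteins by circular dichroism and size exclusion. Since signal at one concentration of bivalent receptor-Fc isn't proportional to binding energy, I'll titrate monomeric receptor and calculate ΔΔG = RT ln(Kd mutant/Kd wild type).

As designed, the score will generally overstate each side chain's contribution and won't reliably rank the positions. Retained binding would suggest that a side chain is dispensable, but a large loss will mainly report that the helix cannot tolerate proline there.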